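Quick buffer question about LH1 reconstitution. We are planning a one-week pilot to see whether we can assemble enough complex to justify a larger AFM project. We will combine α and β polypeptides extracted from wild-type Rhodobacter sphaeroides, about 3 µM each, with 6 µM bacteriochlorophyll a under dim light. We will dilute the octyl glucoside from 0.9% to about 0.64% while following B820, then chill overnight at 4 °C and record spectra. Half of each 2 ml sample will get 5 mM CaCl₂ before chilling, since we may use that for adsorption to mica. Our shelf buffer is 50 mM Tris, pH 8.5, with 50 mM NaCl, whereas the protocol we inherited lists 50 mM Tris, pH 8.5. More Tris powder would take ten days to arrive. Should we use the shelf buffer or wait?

Our buffer differs from the inherited one by 50 mM NaCl, so let's ask what that could change. The most sensitive step is the detergent dilution, because 0.64% octyl glucoside is about 22 mM, within the typical range of 20 to 25 mM for its critical micelle concentration. Salt can lower that threshold, but this detergent is nonionic, and 50 mM should move it only slightly. We are also following B820 as we dilute, so we can see whether the subunit is forming.

Could the salt disturb the complex itself? Assembly depends largely on helix packing, histidine coordination of bacteriochlorophyll and hydrogen bonding. Charged residues near the helix ends contribute, but we are still below physiological ionic strength, and we have little reason to expect such mild screening to prevent assembly. Tris will become more alkaline on chilling, by roughly half a pH unit, but it would do that in the inherited recipe too.

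Next we should compare the two halves of each sample. Both contain the same NaCl and go through the same cooling. The CaCl₂ adds 15 mM of ionic strength as well as calcium, but that is a smaller proportional change in the shelf buffer than in Tris alone, so the comparison is, if anything, cleaner. Calcium might encourage aggregation in either buffer, and the untreated half already lets us recognize that. Neither Tris nor chloride will precipitate it.

That leaves the mica, where sodium can compete with calcium at the surface. However, membrane proteins are routinely adsorbed from buffers containing more monovalent salt than this, and we can choose the deposition buffer when we reach that stage. This week we only need to learn whether B820 converts into a useful amount of complex absorbing near 870 nm.

None of these concerns justifies a delay longer than the pilot itself. We can't promise a good yield from the extracted polypeptides, but we can be quite confident that this much salt won't decide it. Let's use the shelf buffer and start now.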